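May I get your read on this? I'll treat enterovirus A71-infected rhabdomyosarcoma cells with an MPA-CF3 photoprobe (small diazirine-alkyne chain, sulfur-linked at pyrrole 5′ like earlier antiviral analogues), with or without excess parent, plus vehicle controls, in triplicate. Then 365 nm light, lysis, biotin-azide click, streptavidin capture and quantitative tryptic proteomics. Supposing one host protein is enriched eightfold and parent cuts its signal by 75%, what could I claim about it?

Let's start with what separates probe from parent. The added chain could change potency or toxicity, but it is small and occupies a position where sulfur-linked analogues remained antiviral. More directly, the unmodified parent removes three-quarters of the signal, which we would not expect if the protein recognized only the added chain. Matching antiviral and viability curves would be useful confirmation, but a modest potency shift would not overturn this result.

Next we ask what else changes when we add excess parent. It could suppress infection and alter protein abundance, or reduce probe uptake or activation, and the vehicle comparison would not cancel those effects. To explain our result, though, they must produce a fourfold drop. Reduced uptake or light exposure would dim most labelled proteins together, which we can see in the same dataset. A fourfold abundance change is unlikely during a short labelling treatment, and we can check it in the input lysate, especially if treatment spans much of the infection.

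With selective competition, we can claim a parent-competable candidate binding protein for MPA-CF3 in infected cells. Eightfold enrichment over vehicle falling to about twofold is good evidence of specific engagement, most simply at a shared site, although labelling of a close partner in a complex is possible. We cannot yet assign an affinity or say that the protein mediates antiviral activity. For that, we would measure binding to purified protein and test whether depletion or overexpression changes viral replication and drug sensitivity.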